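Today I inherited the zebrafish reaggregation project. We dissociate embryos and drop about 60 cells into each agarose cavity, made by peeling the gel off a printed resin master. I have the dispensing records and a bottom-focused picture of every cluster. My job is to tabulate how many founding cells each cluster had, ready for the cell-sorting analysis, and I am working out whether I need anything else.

Cells dispensed set only a ceiling on cells incorporated. Peeling can scar agarose, and scarred walls can hold cells for days without any adhesion. I could be missing a tenth to a half, though that is a shaky guide for zebrafish, and coating the master probably won't help. I'll count about ten stirred test dispenses, then image several fresh cavities per casting from top to bottom at time zero. Founders equal cells delivered minus cells outside the cluster, which I'll check against early nuclear counts. I'll label the old records as seeded counts with incorporation unmeasured.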